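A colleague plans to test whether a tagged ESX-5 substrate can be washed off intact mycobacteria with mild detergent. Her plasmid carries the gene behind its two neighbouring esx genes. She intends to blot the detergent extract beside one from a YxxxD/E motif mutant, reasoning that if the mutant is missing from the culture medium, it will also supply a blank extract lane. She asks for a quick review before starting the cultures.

Her blank lane may not be blank. For one ESX-5 substrate expressed in Mycobacterium marinum, a motif mutation abolishes release yet leaves the protein extractable with the detergent Genapol. Deleting the upstream esx pair makes it undetectable in both medium and extract, while it remains in the cells. She should therefore treat release and extractability as separate properties of her protein too. I recommend that she make a construct lacking both esx genes her negative control, run it beside the intact plasmid, and blot cells, supernatant and extract together.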